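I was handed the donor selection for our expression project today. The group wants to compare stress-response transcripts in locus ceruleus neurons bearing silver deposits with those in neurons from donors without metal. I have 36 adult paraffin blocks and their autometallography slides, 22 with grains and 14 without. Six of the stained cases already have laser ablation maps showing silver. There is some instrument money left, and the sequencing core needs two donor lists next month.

The stain develops only reactive inorganic deposits, while ablation counts an element in whatever form it takes. So I cannot treat my 14 clear slides as a control list, however sensitive the stain is. I should be ready to lose half or more, mostly to silver. The basis for that figure is slim, and our donors may differ, so I will work out our own.

First I will confirm that each staining run had a known positive, and use counterstain-only sections to distinguish neuromelanin from grains. For each donor I will record the percentage of neurons with ten or more grains.

The remaining money must go towards mapping everyone, clear slides included. I need adjacent 7 µm sections and the same side of the pons, with the nucleus located from the stained slide. I will request a 50 µm spot and silver-107, mercury-201 and bismuth-209, plus phosphorus for cellularity.

I will code the maps before scoring and take thresholds from blanks and surrounding tissue. Signal must fit the anatomy, and cut edges do not count. Uncertain silver gets checked against silver-109 and the processing blanks.

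Then I can sort donors into both positive, stain only, ablation only and both negative. The ablation-only count over 14, with a binomial interval, tells me how often a clear slide misled us. Only double negatives become controls, described as having no detected metal. Ablation-only donors probably hold an undevelopable form, and stain-only donors probably hold too little to map, so both stay separate.

The silver list needs another test, even for those six, because mapped silver could sit alongside grains made of something else. Following our cyanide procedure, I will pretreat neighbouring sections with potassium cyanide and repeat the stain. Donors whose grains vanish qualify. Surviving grains suggest mercury or bismuth.

I should request extra blocks now, since seven controls or fewer may not be enough.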